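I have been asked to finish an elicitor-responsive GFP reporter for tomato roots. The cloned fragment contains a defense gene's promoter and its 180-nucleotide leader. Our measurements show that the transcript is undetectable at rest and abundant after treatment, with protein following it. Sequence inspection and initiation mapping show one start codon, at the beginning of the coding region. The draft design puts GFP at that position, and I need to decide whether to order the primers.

Ribosomes can scan past one start and initiate at a nearby second, which makes switches built on such pairs leak at rest. With that kind of leader, I would try a strong first Kozak context plus about 15 spacer nucleotides, along with a frameshift.

This gene has only one start, though, and its protein follows its transcript. There is no decoy to strengthen and no gap to widen. I will order the primers as drafted, fuse GFP at the native start, and compare mock-treated and elicited roots as usual.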